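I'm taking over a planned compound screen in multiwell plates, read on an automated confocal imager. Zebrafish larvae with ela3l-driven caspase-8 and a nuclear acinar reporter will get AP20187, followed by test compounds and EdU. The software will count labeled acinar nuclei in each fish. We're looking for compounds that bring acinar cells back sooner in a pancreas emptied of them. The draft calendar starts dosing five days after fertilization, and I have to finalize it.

The start date needs to move. Treating on days 5–7 leaves something like a twentieth of the acinar tissue, and dividing acinar cells come back quickly without any help. A compound that merely made leftover cells multiply would score as a hit, and better image analysis couldn't sort that out.

Treating on days 7–9 leaves virtually none, and proliferating acinar cells stay very scarce until about six days after washout. That gives me a quiet background against which an early return will stand out. Four days after washout looks right for the readout, since it also allows time for clearance.

Each plate needs unablated siblings and ablated larvae with no test compound. Dividing the ablated reporter volume by the unablated volume will document the loss. I'll have the software count intact nuclei so that debris doesn't get scored.

My calendar will therefore have 5 µM AP20187 going in on day 7, washout and test compounds on day 9, EdU from day 11, and fixation for imaging on day 13.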